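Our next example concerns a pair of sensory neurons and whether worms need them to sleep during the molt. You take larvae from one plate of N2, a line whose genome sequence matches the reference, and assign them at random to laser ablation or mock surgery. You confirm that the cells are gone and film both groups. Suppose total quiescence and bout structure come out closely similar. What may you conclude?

Ask first whether anything inherited could be hiding an effect. That is a real concern when a mutant from a collection stands in for a missing neuron. The ceh-17(np1) stock used to disrupt ALA also carries fln-2(ot611), and something in its background keeps lethargus totals near normal. With that strain, you would genotype, outcross and examine whether long bouts of movement are still followed by long sleeps.

Now look at where our animals came from. Both groups were drawn from a single plate of sequenced wild type. They have normal fln-2, and the laser was assigned by chance. There is no separate mutant background to remove, so backcrossing would accomplish nothing.

You therefore make the ordinary comparison. Calculate each animal's quiescent fraction and bout measures, then estimate the differences between ablated and mock groups with confidence intervals. If those intervals exclude a loss large enough to matter, conclude that these neurons are not required for normal lethargus quiescence under these conditions. This negative result is informative, and you should report it.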